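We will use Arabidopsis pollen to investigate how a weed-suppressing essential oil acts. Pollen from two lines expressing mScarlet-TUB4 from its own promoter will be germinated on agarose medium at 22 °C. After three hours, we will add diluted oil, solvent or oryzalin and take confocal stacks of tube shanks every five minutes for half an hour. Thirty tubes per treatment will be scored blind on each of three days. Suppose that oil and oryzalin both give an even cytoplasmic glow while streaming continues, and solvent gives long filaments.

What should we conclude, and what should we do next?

An even glow in place of filaments is what tagged tubulin should produce when microtubules disassemble, and oryzalin shows that this preparation can report that change. Filaments in the solvent group argue against the vehicle, handling or repeated imaging being responsible, while agreement between two lines would make an insertion effect unlikely. Streaming in pollen tubes runs on actin and needs ATP, so its persistence argues against death or general cytoplasmic collapse, although milder stress remains possible.

The oil does bring optical properties that the solvent lacks, and fluorescent constituents entering the cytoplasm could in principle hide intact filaments. That seems unlikely here, since the usual constituents of essential oils absorb very little at the wavelengths used to excite mScarlet. Masking would also require a conspicuous rise in total brightness in the stacks already collected, whereas disassembly only redistributes the signal. Quenching would dim the image rather than even it out. Oil vapour could reach neighbouring samples, but the intact solvent controls show that it has not erased the contrast.

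The larger risk is reading too much into the resemblance to oryzalin. Direct tubulin binding, a calcium rise and stress signalling can all end in the same diffuse image. Pollen tubes are also exposed single cells, so a concentration that strips their microtubules may have little to do with the one that stops a seedling growing.

The reasonable conclusion is that the oil disrupts pollen tube microtubules within half an hour while streaming persists, with the molecular target still open. The pollen experiment can go ahead as designed. Next, expose seedlings with labelled microtubules to an oil dilution series, alongside solvent and oryzalin, and follow root microtubules and elongation together. Early microtubule loss at the lowest inhibitory doses, followed by root tip swelling, would support this as a route to weed suppression, whereas arrested roots with intact arrays would point elsewhere.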